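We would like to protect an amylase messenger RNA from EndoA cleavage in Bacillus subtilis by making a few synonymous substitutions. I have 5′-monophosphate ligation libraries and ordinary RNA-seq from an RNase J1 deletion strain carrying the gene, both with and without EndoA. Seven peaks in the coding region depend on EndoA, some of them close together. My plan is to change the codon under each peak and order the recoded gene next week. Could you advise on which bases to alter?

Locate the cuts before ordering, because your peaks probably lie downstream of them. EndoA leaves a 5′-hydroxyl that your library cannot capture. In cells without RNase J1, an unidentified activity then removes two nucleotides, creating a ligatable monophosphate. If +1 is the first nucleotide after the cut, you see +3. Editing the codon there could leave the recognition motif intact.

1. Call the peaks consistently. Divide each count by the 90% winsorized mean of the 50 nt downstream, skipping the nearest two. Begin with ratios above 7.5 and more than 10 reads per million coding-sequence reads.
2. Place a provisional +1 two nucleotides upstream of the first peak in each cluster, and look for the EndoA motif spanning that cut. This matters most for your design.
3. Examine neighbors before merging them. Guanosine at +6 is associated with a single 2-nt shift, a pyrimidine with shifts of 2 and 4 nt, and adenosine with extra shifts of 5 nt or more. Your seven peaks may represent fewer cuts. These tendencies could partly reflect fragment stability.
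4. Verify each +1 by end-enriched sequencing with cDNA circularization, which also detects hydroxyl ends.
5. Map upstream fragments in a strain lacking the four known 3′ exonucleases. Remove their 3′ or cyclic phosphates before ligation. Each should end directly before +1, however many peaks follow.
6. Check that both the original and the trimmed ends vanish without EndoA, after normalizing to local RNA abundance.
7. Choose synonymous changes that disrupt the motif at each verified cut.

When you test the recoded gene, look for loss of the original ends as well. A substitution downstream of a cut might alter trimming while cleavage continues. The fraction trimmed is also unknown, so monophosphate peak height alone cannot tell you which site is cut most often.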